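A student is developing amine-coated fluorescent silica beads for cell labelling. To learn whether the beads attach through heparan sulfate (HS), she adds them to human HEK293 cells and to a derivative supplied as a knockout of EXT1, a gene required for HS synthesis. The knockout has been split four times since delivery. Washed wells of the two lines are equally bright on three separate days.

Question 1. Why can she not yet conclude that the beads attach without HS?

Answer. She has not shown that the cells in her knockout wells lack it. A deficient stock may contain HS-positive cells, which can come to dominate within weeks despite few passages. When a fraction f binds like the parent, the difference in mean brightness shrinks to (1 − f) of its true size. At f = 0.75, only a quarter is left. Whole-well readings hide those cells, and repeats from one stock share the fault. Evidence for such takeover is limited and comes from hamster cells, so she must test her own line.

Question 2. What should she do before anything else, and how should she act on the result?

Answer. She should stain both lines with anti-HS antibody 10E4 at the passage used for the beads. Trypsinised cells need about an hour in medium first, and she should include a viability dye and a secondary-only sample. The positive fraction in the knockout's flow histogram estimates f.

With an entirely negative knockout and a positive parent, equal binding supports HS independence in this assay, provided she excludes background such as beads stuck to plastic. With a mixture, she should distribute 0.5–1 cell per well, confirm single colonies microscopically, and stain roughly twenty clones. She should freeze a negative clone and a positive sibling early, and recheck both during experiments.

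Question 3. How does she then measure the contribution of HS?

Answer. She binds beads on ice and records flow medians. Her estimate is (positive clone with beads − positive clone unstained) − (negative clone with beads − negative clone unstained).

She also adds heparin or HS with the beads, initially at 0.03–3 µg per 100,000 cells, using hyaluronan as the unsulfated comparison. Selective blocking supports recognition of sulfated glycosaminoglycans, but its absence does not disprove it. Residual attachment is called HS-independent, since other glycans or sulfated lipids could account for it.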